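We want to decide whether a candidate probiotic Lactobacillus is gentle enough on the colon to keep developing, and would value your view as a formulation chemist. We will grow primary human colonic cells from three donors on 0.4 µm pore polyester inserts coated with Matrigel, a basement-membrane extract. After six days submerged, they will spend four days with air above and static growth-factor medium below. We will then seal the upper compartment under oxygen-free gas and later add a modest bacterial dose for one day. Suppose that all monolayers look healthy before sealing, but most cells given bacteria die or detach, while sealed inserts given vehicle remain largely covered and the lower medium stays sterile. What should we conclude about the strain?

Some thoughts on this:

Damage in the bacterial inserts, with vehicle inserts largely intact, tells me that adding the culture mattered. What the cells were exposed to by the end is less clear, because the dose is only modest at the start. Lactobacilli grow without oxygen, and ten doublings, quite feasible in a day, would multiply them a thousandfold.

They also ferment sugar to lactic acid, up to two molecules per glucose. If the upper liquid contained just 10 mM glucose, that could yield 20 mM acid, enough to strain or exhaust ordinary medium buffering. More sugar may arrive from below, while the monolayer restricts the escape of acid. As pH approaches 5, more lactic acid is uncharged and enters cells, and injury would let in further nutrients for the bacteria. A colon has flow, bicarbonate secretion and lactate-consuming microbes, so even a harmless strain could behave much worse in this sealed compartment.

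Could sealing alone explain it? The cells go from air directly above them to oxygen diffusing through static medium below, which may leave them short. The vehicle inserts argue against that being lethal by itself. However, coverage does not establish full health, and cells relying on glycolysis would make their own acid while competing with bacteria for glucose.

The sterile lower medium offers little reassurance, since 0.4 µm pores retain lactobacilli while passing acid freely. It only argues against contamination from below. Poor donor cells or faulty Matrigel seem unlikely too, as both groups shared them and began healthy.

I would conclude that the strain's gentleness remains unresolved, and would not drop it on this result. Overgrowth and acidification of already stressed cells is my leading explanation, with moderate confidence, though real toxicity remains possible. Repeat the exposure with buffered, regularly renewed upper medium verified to stay near neutral, and include a well-tolerated Lactobacillus at matched final counts. Damage confined to the candidate under those conditions would count against it.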